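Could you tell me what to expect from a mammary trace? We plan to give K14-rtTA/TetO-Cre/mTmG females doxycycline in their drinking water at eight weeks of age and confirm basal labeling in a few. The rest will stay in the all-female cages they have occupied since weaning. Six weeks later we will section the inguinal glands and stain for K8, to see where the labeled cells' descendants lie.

Your interpretation relies on no fresh label appearing after the drug is gone. That is always worth a thought, because a heritable reporter preserves even a momentary lapse in control. With your driver, such lapses can occur in pregnancy: luminal cells turn green without doxycycline, probably from promoter leak, and look like the offspring of basal cells.

But that problem needs a pregnancy, and your females never meet a male. In intact virgin glands, labeling with this system stays basal. Expect green cells in the outer, K8-negative layer of the ducts, singly or in patches depending on labeling density, with the K8-positive lining remaining red. Go ahead with your pulse and chase as planned, record the labeled fraction of each layer per mouse, and read the green basal cells as those you marked and their progeny.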